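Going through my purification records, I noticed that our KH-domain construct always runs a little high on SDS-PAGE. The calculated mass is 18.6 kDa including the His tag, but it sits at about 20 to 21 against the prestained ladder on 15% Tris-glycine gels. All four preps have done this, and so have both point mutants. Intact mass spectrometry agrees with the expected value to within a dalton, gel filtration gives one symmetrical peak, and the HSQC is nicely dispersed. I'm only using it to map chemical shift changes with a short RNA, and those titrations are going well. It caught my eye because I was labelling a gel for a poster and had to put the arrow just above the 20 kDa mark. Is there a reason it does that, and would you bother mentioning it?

That's normal for a small His-tagged protein, and your intact mass settles its identity. Mobility depends on SDS binding and charge as well as mass, so small, basic or tagged proteins often run a couple of kDa high. Prestained markers are also only approximate, because the dye alters their migration.

I wouldn't give it any discussion on the poster. Put the arrow where the band is and label it "His-tagged KH domain, 18.6 kDa (confirmed by intact MS)", then carry on with the titrations.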